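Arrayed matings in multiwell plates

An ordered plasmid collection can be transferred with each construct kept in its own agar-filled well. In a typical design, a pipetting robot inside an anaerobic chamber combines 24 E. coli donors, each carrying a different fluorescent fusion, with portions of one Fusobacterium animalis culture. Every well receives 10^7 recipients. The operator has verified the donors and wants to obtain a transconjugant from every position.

Before dispensing, incubate the recipient in 12% ethanol for 15 minutes and wash it. This can roughly quadruple transfer, whereas warming to 42°C is unlikely to help. Also enlarge each mating, because at 10^-8 to 10^-7 transconjugants per untreated recipient, most wells would yield nothing. Filling k positions with 95% probability requires an average of ln(20k) events per well, here about six, or roughly 60 to 600 million untreated recipients each. The ethanol benefit is known from only one strain, so check survival and total colonies against untreated wells first.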